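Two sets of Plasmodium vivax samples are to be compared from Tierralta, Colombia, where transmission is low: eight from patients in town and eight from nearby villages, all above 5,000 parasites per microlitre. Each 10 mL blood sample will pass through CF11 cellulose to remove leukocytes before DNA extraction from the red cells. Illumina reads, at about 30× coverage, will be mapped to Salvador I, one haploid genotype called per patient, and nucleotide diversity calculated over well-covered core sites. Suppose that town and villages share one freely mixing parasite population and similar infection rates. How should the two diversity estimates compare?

Nucleotide diversity is the average number of differences per site between two genomes drawn from a population. If parasites mix freely between town and villages, both sets of patients draw on the same pool of genomes, so both estimates have the same expected value.

The sampling should measure that value adequately. Leukocyte removal and parasite densities above 5,000 per microlitre favour a good yield of parasite reads, and about 30× coverage supports reliable haploid calls. Restricting the analysis to well-covered core sites avoids most mapping trouble in the variable gene families.

One might wonder about patients carrying several strains, since a single haploid call discards minority alleles and can merge lineages. Mixed P. vivax infections do occur even at low transmission, but one strain often dominates, and the call then largely represents that strain. This still amounts to drawing one genome from the population. More evenly mixed infections can yield mosaic calls, which matter much more for haplotype and linkage analysis than for an average of differences at individual sites. To create a gap between town and villages, mixed infections would have to be substantially more common or more complex in one group. With similar infection rates and a shared population, there is no reason to expect that, and any small bias should affect both alike.

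Eight patients provide 28 pairwise comparisons per group, although these are not independent. Averaging across the core genome steadies the estimates, while the chance inclusion of closely related parasites can pull either one down a little. Resampling patients gives a sense of that variation.

The town and village estimates should therefore be approximately equal, differing only by sampling variation, with neither expected to be consistently higher. Diversity between the two groups should also be about the same as diversity within each.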